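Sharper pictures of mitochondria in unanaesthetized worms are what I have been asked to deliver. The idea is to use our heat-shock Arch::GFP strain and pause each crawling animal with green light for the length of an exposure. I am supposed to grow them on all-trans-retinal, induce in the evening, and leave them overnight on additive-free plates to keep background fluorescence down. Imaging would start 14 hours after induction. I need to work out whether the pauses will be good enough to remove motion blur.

On this schedule I should expect no pauses at all. Worms that lose their retinal supply within 3 hours of heat shock keep crawling under green light, whatever they ate beforehand. My own view is that their free retinal is gone before the new Arch can pick it up. They would still glow, so I might waste days adjusting the lamp.

The simplest fix is overnight recovery on bacteria containing 500 µM retinal. About 90% should then stop at 14 hours. Imaging sooner is no way around it, since the response takes about 12 hours to develop fully.

If background really demands additive-free plates, I can move the worms at 24 hours and image within the following day. That timing holds for one tagged line and might not carry over to ours. I would first split an induced batch into continuous retinal, no retinal and the delayed move, about 15 worms each, and compare stopping at the imaging hour.

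For the first session, I will keep them on retinal right up to the microscope and judge the blur at 14 hours.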